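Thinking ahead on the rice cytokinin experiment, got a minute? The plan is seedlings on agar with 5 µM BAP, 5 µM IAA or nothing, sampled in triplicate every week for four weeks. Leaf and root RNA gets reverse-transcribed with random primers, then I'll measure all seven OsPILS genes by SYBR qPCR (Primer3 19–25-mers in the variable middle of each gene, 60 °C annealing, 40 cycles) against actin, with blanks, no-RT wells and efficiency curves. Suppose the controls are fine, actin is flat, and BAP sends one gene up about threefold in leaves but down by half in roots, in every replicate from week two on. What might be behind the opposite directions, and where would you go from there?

The likeliest explanation is that this gene really is regulated differently in the two organs, and I'd next find out whether cytokinin acts on it directly or through changes in growth and auxin.

Opposite responses are quite reasonable. Cytokinin generally restrains root growth while promoting shoot activity and delaying leaf senescence, and the organs differ in their response regulators and auxin levels. PILS proteins sit in the endoplasmic reticulum and limit the auxin available for nuclear signalling, so your pattern could mean that leaves are damping their auxin response while roots are easing that restraint. The roots also touch the BAP directly, whereas leaves receive what is transported. And after two weeks, treated roots may have fewer laterals and tips, which could lower a transcript concentrated in those tissues.

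With seven related genes, I did wonder about primers amplifying a sibling. That would need both primers to match it well, which is unlikely when they target the variable region and anneal at 60 °C. With clean controls, flat actin and agreement across replicates and weeks, I'd take the result as it stands.

Start with the IAA samples you'll already have. If IAA gives the same split, altered auxin becomes an attractive explanation, while a different pattern points towards a separate cytokinin response. Then give untreated seedlings a short BAP exposure and sample both organs at about 1, 3, 6 and 24 hours, using OsRR6 as a cytokinin marker and an early OsIAA gene for auxin. A change within hours, especially one that persists with cycloheximide, would favour direct regulation. One that appears only after the seedlings change shape would favour a developmental effect.

After that, a promoter reporter would show which cells respond, and a knockout would test whether the gene contributes to BAP's effects on root and leaf growth.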